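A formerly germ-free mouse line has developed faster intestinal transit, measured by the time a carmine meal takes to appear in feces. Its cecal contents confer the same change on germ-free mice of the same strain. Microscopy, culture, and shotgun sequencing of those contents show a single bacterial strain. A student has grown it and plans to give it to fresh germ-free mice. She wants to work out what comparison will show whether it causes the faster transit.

A transfer result arises from the inoculum plus the recipient's residents. Whole contents supply a driver and its companions, while a culture supplies only the driver. The outcomes can therefore diverge when the recipient lacks a necessary companion. That possibility ordinarily calls for adding isolates back to affected-colony mice after an antibiotic abolishes their trait.

These donors carry one strain, so there are no companions, and both inocula establish the same community. Proceed with germ-free recipients. Confirm colonization, then estimate the effect as mean transit time with the isolate minus mean transit time with saline.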